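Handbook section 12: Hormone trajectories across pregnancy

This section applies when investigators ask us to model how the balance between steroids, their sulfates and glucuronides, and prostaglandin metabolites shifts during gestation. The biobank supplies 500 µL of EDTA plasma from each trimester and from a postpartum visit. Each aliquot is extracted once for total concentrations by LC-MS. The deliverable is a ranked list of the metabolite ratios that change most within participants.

Binding globulins rise during pregnancy, and precipitating them directly can pull hormones into the pellet. Losses that vary by trimester could then masquerade as changing ratios.

1. Mix in internal standards for 5 minutes at 4 °C, so that they share subsequent handling.
2. Add 10 µL each of proteinase K (20 mg/mL) and CaCl2 (0.25 M), and shake for 15 minutes at 37 °C. This key step improves recovery, probably by releasing bound analytes. Omit phosphoric acid, which can reduce it.
3. Add 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol to remove column-fouling protein. Shake, then centrifuge at 3,200 × g, each for 10 minutes at 4 °C.
4. Combine 750 µL of supernatant with 450 µL of water, because HLB retains the panel at 25% methanol.
5. Load conditioned HLB, clear salts with water and then 5% acetonitrile, and elute with acetonitrile.
6. Before modeling, compare endogenous yields with and without digestion in late-pregnancy and postpartum pools. Supporting evidence is limited, and spikes may not bind as native hormones do.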